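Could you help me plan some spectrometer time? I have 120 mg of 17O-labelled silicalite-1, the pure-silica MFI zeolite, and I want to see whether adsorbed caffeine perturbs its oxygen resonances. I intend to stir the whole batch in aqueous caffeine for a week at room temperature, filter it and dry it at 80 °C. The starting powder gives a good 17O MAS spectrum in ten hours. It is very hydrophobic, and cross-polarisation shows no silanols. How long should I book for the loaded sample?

Most people would book another ten hours and confirm by diffraction that the solid survived. However, the crystals can survive while much of the label leaves. A little water enters even hydrophobic frameworks without detectable silanols, and silicon–oxygen bonds break and re-form. Diffraction and 29Si NMR may barely change.

For MFI stirred for a week, plan on an exchanged fraction, f, of roughly one third. Signal per milligram falls to 1 − f, and the scans needed rise by 1/(1 − f)². Taking f = 0.35 gives 65% of the signal and about 24 hours. This estimate is inferred from label uptake, and your batch may differ, so proceed as follows.

1. Keep the labelled stock dry, and develop the loading procedure on unlabelled material.
2. Put a small labelled portion through identical stirring and drying in caffeine-free water.
3. Compare its short-flip-angle 17O intensity per milligram and per scan with that of untreated powder, and book time from that ratio.

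Use this water-only portion as your control, or you could blame caffeine for signal that water removed.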